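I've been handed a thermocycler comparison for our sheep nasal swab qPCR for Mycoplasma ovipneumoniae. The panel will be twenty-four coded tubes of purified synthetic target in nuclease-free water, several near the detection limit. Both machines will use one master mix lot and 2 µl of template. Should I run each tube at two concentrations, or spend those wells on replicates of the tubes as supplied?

Undiluted template in a sensitive enzyme reaction makes me pause, because whatever travels with a target can dampen its signal. Blood glutathione assays can read low after solvent extraction, probably because traces of solvent reach the enzyme. Real nasal extracts can likewise inhibit this qPCR so much that 1:10 dilution finds several times more positives, which is one reason to prefer nasopharyngeal swabs.

But suppression requires something to do the suppressing, and these tubes hold only target and water. No swab has contributed mucus, debris or host DNA. Diluting would merely push the weakest tubes below detection.

I'll take the second option, running the tubes neat in triplicate on each machine with the usual blanks, and compare Cq values and detection rates.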